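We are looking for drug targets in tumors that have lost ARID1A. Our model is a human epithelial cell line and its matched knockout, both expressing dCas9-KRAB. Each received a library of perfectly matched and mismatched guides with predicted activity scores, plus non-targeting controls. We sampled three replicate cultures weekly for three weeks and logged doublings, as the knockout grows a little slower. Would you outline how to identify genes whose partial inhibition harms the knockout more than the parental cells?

Score every gene twice, by the area between its two fitness curves and by the fitted difference at zero predicted activity, and pursue the union of the hits. Area handles gradual responses well. However, a gene that parental cells already need at nearly full expression will drop out of both pools with all but the mildest guides. Increased dependence then occupies a sliver of the curve and contributes almost no area.

Start by using your logs to choose samples matched for doublings. Define fitness as each guide's log2 fold change minus that of the non-targeting controls, and rescale activity s to run from 0 to 1.

Model each gene separately in each line as f(s) = B/(1 + exp(−H(s − M))), with B setting the floor, H the steepness and M the halfway point. Your mildest guides can still repress, so the fit must allow M and f(0) to be negative. Turn off any filter that removes flat, strongly depleted profiles.

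Subtract the parental curve from the knockout curve. Record the mean of this difference and its value at s = 0, substituting the weakest shared activity if coverage stops well short of zero. Negative numbers point toward the selectivity you want.

Use a paired bootstrap that includes culture-to-culture variation to get 95% intervals. Either interval excluding zero is enough to nominate a gene, however small its other score. Pool both sets of tests when controlling false discoveries, and label each nominee by direction and score.

Then plot each measure in one line against the other. Unequal repressor activity could move most genes off the diagonal, so judge candidates against the overall trend, bearing in mind that correction may also remove real shared dependencies. Trust an intercept only when several mild guides agree and remain above the detection limit. Genes saturated throughout in both lines need an earlier harvest or an "unresolved" label.

It is uncertain how many real targets this adds in human cells. Test your favorites singly against a non-targeting control, looking for a mild guide that distinguishes the lines and a strong guide that damages both.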